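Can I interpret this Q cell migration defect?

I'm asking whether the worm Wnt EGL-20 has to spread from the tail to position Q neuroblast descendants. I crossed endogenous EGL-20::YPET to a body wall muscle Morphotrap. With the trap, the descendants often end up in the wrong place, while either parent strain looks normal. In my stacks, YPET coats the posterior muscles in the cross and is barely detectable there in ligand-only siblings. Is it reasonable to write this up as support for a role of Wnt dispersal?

Yes, it is. Morphotrap experiments mislead when the nanobody never catches the ligand and normal development is taken to mean that spreading is dispensable. That can happen despite a suitable tag, as with EGL-17::YPET, and is a reason to try the ligand's receptor as the binder. Your muscles, however, acquire YPET specifically when they carry the trap, so you have direct evidence of capture. Keep your current strains. Score stage-matched animals against both parent lines, show the muscle images beside the cell positions, and report that intercepting the Wnt disrupts migration.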